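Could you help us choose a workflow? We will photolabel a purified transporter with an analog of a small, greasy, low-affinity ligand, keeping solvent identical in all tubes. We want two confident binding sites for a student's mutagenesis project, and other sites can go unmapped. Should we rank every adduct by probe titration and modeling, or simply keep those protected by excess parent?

Reply: Solvent effects can masquerade as competition, but your matched tubes take care of that.

Keeping only protected sites is a pass-or-fail screen, and such screens shed atypical positives, much as a metabolomics intensity filter discards real but faint companion ions. Here, a true site can stay labeled under a hundredfold excess of parent, so its status remains unresolved. That does harm when the survivors are taken for a complete inventory.

You need just two sites and accept an incomplete map, which is exactly when strict filtering is reasonable. Take the second route. Run competition in replicate at low probe concentration, and choose two clearly protected sites. Dock probe and parent, allowing one or two helical turns from each label, and give your student the pocket linings to mutate.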